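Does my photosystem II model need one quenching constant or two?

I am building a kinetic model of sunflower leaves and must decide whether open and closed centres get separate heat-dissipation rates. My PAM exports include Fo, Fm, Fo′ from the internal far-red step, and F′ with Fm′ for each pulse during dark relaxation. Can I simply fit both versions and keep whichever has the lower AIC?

AIC could reward the second constant for fitting an instrument error. An internal far-red source can increase the measuring-light intensity, so Fo′ comes out too high and open centres appear less quenched than they are. Since Fo′ lies close to Fo anyway, even a percent or two matters.

Put a stable, non-living fluorophore in the clip, reproduce your settings and measure g = signal with far-red / signal without. Divide the far-red data by g. Subtract photosystem I fluorescence everywhere, varying it around 30% of Fo if unknown. Now compare (Fo/Fo′ − 1) × Fm/Fo, the open value, with Fm/Fm′ − 1, the closed value. Make sure the exported Fo′ was really measured, because deriving it from Fm′ assumes your one-constant model.

Then regress Fm/F′ − 1 on Fm/Fm′ − 1 within each leaf, keeping dark points where centres have fully reopened. The slope estimates the ratio of your two constants. Because F′ comes a moment before Fm′, relaxation cannot explain weaker open quenching. Keep both constants if the two routes agree on a ratio clearly below one, although the molecular reason for such a difference remains unsettled.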